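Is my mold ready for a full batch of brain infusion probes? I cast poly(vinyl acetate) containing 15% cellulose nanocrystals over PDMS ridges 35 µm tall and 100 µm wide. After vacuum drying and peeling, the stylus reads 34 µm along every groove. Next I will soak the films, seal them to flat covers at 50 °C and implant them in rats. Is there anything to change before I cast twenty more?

Yes, change two things. Films that are simply cast and peeled lose roughly half to three quarters of their groove depth during soaking and thermal bonding, however good the trace looks. Leave each dried film on its mold and heat-press it between PTFE sheets at 90 °C for one hour, then cool and demold. Press the covers too. Use the lowest pressure that gives open cross-sections after bonding.

Also narrow the ridges to about 50 µm, because even pressed 100 µm channels can collapse once implanted. Long-term evidence is limited, so keep checking delivery.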